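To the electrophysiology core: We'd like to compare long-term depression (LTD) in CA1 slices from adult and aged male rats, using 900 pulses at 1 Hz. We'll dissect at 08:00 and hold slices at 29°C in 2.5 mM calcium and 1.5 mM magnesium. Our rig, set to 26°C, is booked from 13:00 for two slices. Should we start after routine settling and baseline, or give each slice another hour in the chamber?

Reply: A shared timetable for unequal groups is worth checking, since the slower one can be scored as deficient before it has finished changing. Prion-infected slices from normal mice, for instance, look spared if examined on a schedule adapted from faster-degenerating ones.

That error requires an early test. LTD emerges over hours after slicing, later in aged tissue, so a four-hour comparison exaggerates the difference in capacity. Your booking, however, starts five hours after dissection, and under your conditions both ages are at or near their plateau by 5–7 hours.

Take the routine option. Allow ten minutes to settle, record ten minutes of baseline, deliver the train and measure slopes 30–40 minutes afterwards. Both trains will start within the window.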